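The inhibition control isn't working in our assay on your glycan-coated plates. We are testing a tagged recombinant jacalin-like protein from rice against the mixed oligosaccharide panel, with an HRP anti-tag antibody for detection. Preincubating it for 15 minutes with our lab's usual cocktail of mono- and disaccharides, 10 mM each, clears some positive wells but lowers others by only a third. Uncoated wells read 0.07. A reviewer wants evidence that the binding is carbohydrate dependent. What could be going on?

The likeliest explanation is that your cocktail is too weak a competitor for the best ligands. Small sugars often bind far less tightly than coated oligosaccharides, so 10 mM can clear weak positives while barely affecting strong ones. It may also lack the right sugar, as rice jacalin-like lectins generally prefer mannose, unlike jacalin itself.

Try methyl alpha-mannoside at 10, 50, 100 and 200 mM, with matching galactose as a negative control. Preincubate for 30 to 60 minutes and keep the sugar present during binding. First titrate the lectin to about half-maximal signal on the resistant wells, because saturation can hide substantial inhibition. If those are also your brightest wells, this explanation is especially likely.

Alternatively, some signal may come from the tag, antibody or aggregated protein sticking to the linker or carrier. Your 0.07 blank only excludes binding to uncoated wells. Spin the lectin before use, and test antibody alone and an unrelated protein with the same tag on the resistant glycans. If either binds, change the antibody or tag. If your tag is MBP and the resistant wells hold starch fragments, it can bind them even in 10 mM maltose. Maltotriose competes better, so first try 10 mM during binding and 1 mM in the washes, checking that it clears the tag control on these plates.

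Should those controls be clean but inhibition remain partial, compete with yeast mannan or the matching free oligosaccharide, or test a binding-site mutant. Dose-dependent inhibition by a relevant sugar, with none by the control sugar, is usually what a reviewer needs.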